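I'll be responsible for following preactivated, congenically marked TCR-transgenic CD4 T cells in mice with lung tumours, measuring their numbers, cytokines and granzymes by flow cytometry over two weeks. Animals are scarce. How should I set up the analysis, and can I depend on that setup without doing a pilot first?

I'll identify live donors by congenic marker, using no-transfer controls, and split by CD4 afterwards. That order needs no pilot, because it captures donors whatever their CD4 status. In melanoma-bearing lungs many lack CD4 after a week, so gating on it lowers counts, exaggerates cytokine co-production and understates later granzyme expression.

What I can't take on trust is the size of that subset here, since the pattern is established only for SMARTA cells in cyclophosphamide-treated hosts. My real samples will tell me. I'll proceed, reporting totals and both subsets unless the negatives are negligible.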